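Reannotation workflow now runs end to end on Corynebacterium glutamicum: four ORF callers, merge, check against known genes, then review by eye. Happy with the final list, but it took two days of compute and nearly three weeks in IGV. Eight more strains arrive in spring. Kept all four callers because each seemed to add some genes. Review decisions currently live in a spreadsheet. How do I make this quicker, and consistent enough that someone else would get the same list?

Turn your spreadsheet into explicit rules and review only the borderline calls. Those three weeks have given you a benchmark.

1. Build one evidence table, keyed by contig, strand and stop, with each caller's start and score, read density, coverage, replicate support, gene overlap, your verdict and a reason code.

2. Drop each caller in turn from the existing results and count the accepted novel genes lost. Credit a caller with a known or accepted gene only if call and gene also cover at least 70% of each other, since some eukaryotic callers, such as Ribo-TISH, often report short fragments that share the stop. Much higher recovery at 1% overlap suggests such fragments. Remove any caller that mainly contributes rejects or fragments, and keep a slow one only if its unique finds justify it.

3. Set accept, reject and review rules. Try accepting nonoverlapping calls with two callers agreeing by that 70% rule and at least 20 reads in each of two replicates. Tune on two thirds of your decisions and test on the rest. Keep changed starts and overlapping ORFs in manual review.

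4. Group candidates from the new strains by orthology and review each family together, still requiring translation evidence per strain.

5. Generate IGV batch snapshots with fixed tracks and windows. Have a colleague score 50 blind using a one-page guide, and tighten the wording wherever you disagree.

6. Run callers and strains in parallel under Snakemake or Nextflow with pinned containers. Keep manual decisions in a versioned file that the workflow reads, so the list rebuilds exactly.

In spring, run one strain first and inspect about 30 automatic accepts and 30 rejects before freezing the rules for the other seven.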